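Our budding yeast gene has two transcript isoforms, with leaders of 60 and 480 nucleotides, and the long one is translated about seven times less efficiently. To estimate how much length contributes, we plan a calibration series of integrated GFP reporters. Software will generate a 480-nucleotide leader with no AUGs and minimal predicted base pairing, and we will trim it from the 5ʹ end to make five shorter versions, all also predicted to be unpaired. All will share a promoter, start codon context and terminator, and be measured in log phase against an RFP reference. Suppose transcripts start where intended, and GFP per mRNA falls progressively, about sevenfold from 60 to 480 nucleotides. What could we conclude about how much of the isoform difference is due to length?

The synthetic series loses about sevenfold over the same span that separates the natural isoforms. It is tempting to assign the whole difference to length, but that requires the added nucleotides to do nothing except add distance.

Several explanations are already reasonably controlled. Transcripts start where intended, and expressing GFP per mRNA accounts for differences in abundance. The shared coding sequence, start context and terminator make differences in protein maturation or stability unlikely, while log-phase growth and RFP cover general physiology.

Trimming from the 5ʹ end gives each construct a different sequence beside the cap, which can alter ribosome recruitment. I would expect that to produce scatter more readily than a progressive decline across six constructs, so it is not my main concern.

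The design rule matters more. Software avoids pairing over 480 nucleotides most easily by removing potential partners, which tends to give a G-poor sequence rich in A, or in A and C. Such RNA need not be inert. A-rich stretches can bind poly(A)-binding protein and change initiation in either direction. Excluding AUG also leaves near-cognate codons such as ACG, AUA and AUU, which can divert scanning ribosomes, especially in the A-rich context that yeast favours. I have not seen the sequence, so these are risks only.

Because the leaders are nested, however, every increase in length is also a larger dose of that same unusual sequence. A cumulative composition effect would give a smooth decline just as a cost of scanning distance would. The natural leader, meanwhile, could reach sevenfold through upstream open reading frames or structure, so matching magnitudes do not establish a shared cause.

I would conclude that adding this particular sequence reduces output sevenfold, and that the share of the isoform difference due to length remains undetermined. It is not even a lower or upper bound. Before using the curve as a calibration, I would make one check, building 60- and 480-nucleotide pairs from a few unrelated AUG-free sequences with natural yeast leader composition and few near-cognate starts. Any long leader that translated well would show that length does not impose this penalty. I am confident that the single series cannot settle it.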